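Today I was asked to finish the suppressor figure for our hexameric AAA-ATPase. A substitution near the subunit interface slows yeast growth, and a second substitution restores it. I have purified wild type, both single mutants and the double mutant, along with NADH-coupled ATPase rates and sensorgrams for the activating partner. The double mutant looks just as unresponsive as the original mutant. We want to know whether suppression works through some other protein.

Before invoking another protein, I need to remember that our stocks were all purified without nucleotide. That can mask restored regulation, or hide a defect in the suppressor alone. Adding ATP shortly before injection won't reliably remove the effect. I'll split cells for all four proteins and run otherwise identical purifications with and without 1 mM ADP in every buffer. Then I'll repeat rates and binding at matched final ADP, each against its own wild type. This behaviour is known from only one enzyme, and neither condition is necessarily more physiological, so the figure will show both.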